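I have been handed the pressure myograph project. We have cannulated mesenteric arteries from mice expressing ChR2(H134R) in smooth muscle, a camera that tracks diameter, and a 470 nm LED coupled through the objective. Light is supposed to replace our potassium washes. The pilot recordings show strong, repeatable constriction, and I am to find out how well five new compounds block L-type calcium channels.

First I need constriction that depends on those channels. Turning up the LED is tempting, but bright light apparently lets enough calcium through ChR2 itself to constrict an artery almost fully despite complete block. I could discard a good compound.

So I will measure irradiance at the vessel and record plateau constriction, as diameter lost from baseline, during seven-minute exposures from 0.01 to 7 mW/mm², mostly below 0.2. Then I will repeat everything in 1 µM nifedipine, checking that it nearly eliminates the potassium response.

After fitting both curves with sigmoids, I will calculate 1 − constriction(nifedipine)/constriction(control). The brightest light that still gives about 0.95 is my ceiling. I will test fresh vessels below it, however modest the constriction looks, and dim further if my nifedipine control still narrows substantially.

ChR2 also passes protons, and bright light alkalinizes the cells, so exceeding 0.1 mW/mm² means checking intracellular pH. That figure comes from aorta, and the calcium route is inferred from pharmacology, so I need my own curves. Any hits will go on to calcium current recordings.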